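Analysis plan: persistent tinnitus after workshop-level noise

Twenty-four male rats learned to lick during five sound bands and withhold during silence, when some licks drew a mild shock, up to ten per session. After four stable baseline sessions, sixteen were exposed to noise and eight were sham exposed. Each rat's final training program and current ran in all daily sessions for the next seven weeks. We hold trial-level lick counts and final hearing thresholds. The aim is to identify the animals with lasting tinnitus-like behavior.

Each rat will be judged against its own baseline. That comparison misleads when shock is withdrawn after exposure, because suppression fades and even shams cross the old cutoff. Here the training program and current ran throughout, so silent licking had the same consequences before and after exposure. The standard analysis applies without correction.

1. Exclude lick-free runs that begin with a sound trial, since an idle rat looks like a suppressing one.
2. Divide silent licks by retained silent trials, separately for each preceding band.
3. Set the cutoff at the upper limit of the four baseline sessions, usually about one lick per trial.
4. Classify the behavior as lasting if at least one band consistently exceeds the cutoff through weeks five to seven. Earlier elevations are often temporary.
5. Confirm that shams remain within the cutoff, sound-trial licking is unchanged, and positive and negative rats have similar hearing thresholds.

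We will report the outcome as tinnitus-like behavior, since the percept is not independently verified. Some apparent recovery could reflect relearning.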